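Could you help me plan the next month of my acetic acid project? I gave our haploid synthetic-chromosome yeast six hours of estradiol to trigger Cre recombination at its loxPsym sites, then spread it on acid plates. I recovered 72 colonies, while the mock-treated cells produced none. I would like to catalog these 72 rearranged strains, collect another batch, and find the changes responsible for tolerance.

Catalog them as candidates, because most may be unrearranged. The mock plate shows that growth needed induction, but it cannot measure background within the induced culture, where recombination harms many cells and favors those that escape it.

Start by genotyping a random sample, using primers flanking loxPsym sites so that you catch inversions. Sequence several PCR-negative isolates and inspect split reads and coverage. Estimate the rearranged fraction as p + (1 − p)q, where p is the PCR-positive fraction and q is the fraction of sequenced negatives with rearrangements. Report counts and uncertainty.

For the next batch, install a reporter that Cre flips from Ura+ to Leu+. It consists of convergent URA3 and LEU2 genes lacking start codons, between opposed wild-type loxP sites, behind one promoter and start codon. Choose the induction time from switching and viability measurements. Then select on leucine-free plates with just enough acid to stop the parent. Expect few colonies, and genotype those too.

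Finally, test causation by backcrossing and by rebuilding promising changes in the parent.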